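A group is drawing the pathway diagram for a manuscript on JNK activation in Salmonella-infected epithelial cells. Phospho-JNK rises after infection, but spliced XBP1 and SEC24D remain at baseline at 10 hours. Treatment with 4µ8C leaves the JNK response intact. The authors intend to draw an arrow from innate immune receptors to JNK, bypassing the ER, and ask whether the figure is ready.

**1. Do these observations justify leaving IRE1 out?**

No. Phosphorylated IRE1 can reach JNK through TRAF2, a route that the RNase inhibitor 4µ8C spares. Splicing may stay flat because infection can lower RTCB, which rejoins the cut XBP1 transcript. SEC24D merely follows spliced XBP1.

**2. Which missing measurement matters most?**

They need IRE1 phosphorylation, beginning early because it can fade. They should sample at 1, 4, 8 and 20–24 hours with phosphatase inhibitors and calculate (phospho-Ser724/total IRE1 in infected cells) ÷ (the same ratio in matched mock). A rise beyond replicate variation, in a band verified by knockdown, counts as activation. RTCB protein and splicing should be measured alongside and reported separately.

**3. What would support an arrow from IRE1 to JNK?**

Independent IRE1 siRNAs should prevent the rise in phospho/total JNK. Inhibition by KIRA6 (0.5 µM), but not 4µ8C (25 µM), would add support, although KIRA6 also affects the RNase and other targets. Laboratories disagree about this pathway during infection, so the authors need to test it themselves before drawing either arrow.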